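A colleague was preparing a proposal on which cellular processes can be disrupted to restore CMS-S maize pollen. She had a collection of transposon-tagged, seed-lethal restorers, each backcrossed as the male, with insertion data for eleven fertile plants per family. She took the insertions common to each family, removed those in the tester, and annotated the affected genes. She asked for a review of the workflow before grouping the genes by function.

Intersecting the relatives is the standard approach, but it wrongly assumes that every fertile plant inherited its family's restorer. These crosses transmit only restored pollen, including grains rescued by new mutations at other loci. If 5% of plants were such exceptions, the chance of losing a family's causal insertion would be 1 − 0.95^11, or roughly two in five. The functional summary would then omit real restorers and might include passengers in their place.

She should rerun every family with a threshold of nine of eleven, even those that already have a perfect match. Two absences is the smallest allowance giving over 95% binomial retention at that rate. Evidence for any particular rate is thin, so she should adjust it as PCR genotypes accumulate. Absences confined to one pedigree branch should count as one possible event.

Verified noncarriers should then be crossed with CMS-S heterozygotes for their family's restorer. Sound kernels indicate a nonallelic mutation and do the candidate no harm, while roughly half defective kernels weigh against it. Functional groupings should remain provisional until independent alleles support the genes.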